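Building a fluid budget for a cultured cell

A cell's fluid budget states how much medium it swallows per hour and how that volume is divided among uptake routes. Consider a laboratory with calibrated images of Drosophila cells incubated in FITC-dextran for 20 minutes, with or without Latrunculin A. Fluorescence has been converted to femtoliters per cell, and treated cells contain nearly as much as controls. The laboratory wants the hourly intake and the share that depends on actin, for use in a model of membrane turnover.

The dextran in a cell is what entered minus what has already left. Exit can be rapid: in S2R+ cells, expect roughly 40% of a load to go within five minutes. Tripling a 20-minute value can therefore badly underestimate hourly intake. Latrunculin also inhibits exit, so an entry defect of more than half can vanish, making the actin-dependent share appear to be zero.

For a single pool, F(t) = (J/k)(1 − exp(−kt)), where J is the entry rate and k the efflux rate constant. The budget needs J, and F/t approximates it within about 10% only while t < 0.2/k. Obtain it as follows.

1. Give a 1-minute pulse of 1–2 mg/mL dextran, timing each dish individually. This is the decisive measurement. Remedy a faint signal with better detection or more dextran, never more time.
2. Add pulses of 3, 5 and 10 minutes, holding drug exposure at 30 minutes including the pulse.
3. Load untreated cells for about two hours, wash, and chase without dextran in drug or vehicle. Sample the fraction remaining densely during the first five minutes.
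4. In both assays, neutralize endosomes after fixation with 30 mM ammonium chloride, since acid quenching of FITC resembles loss.
5. Take k from the initial fractional loss per minute, and shorten the pulse if it exceeds 0.2/k. Long loading fills slow compartments and may understate k, so also confirm roughly linear control uptake around the shortest pulse.
6. Plot the treated-to-control ratio against pulse length. An early deficit that fades, alongside slower efflux, indicates inhibition in both directions.

Now calculate J as volume divided by time at the shortest pulse. Hourly intake is 60 times the per-minute value, and the latrunculin-sensitive share is 1 − J(treated)/J(control).

The evidence for these timings is narrow, so establish them in the cells being modeled.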